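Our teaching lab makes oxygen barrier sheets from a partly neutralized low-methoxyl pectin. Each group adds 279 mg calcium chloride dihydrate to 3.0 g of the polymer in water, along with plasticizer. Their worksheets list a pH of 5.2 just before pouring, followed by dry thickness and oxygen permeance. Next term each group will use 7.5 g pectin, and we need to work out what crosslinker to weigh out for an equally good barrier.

Ordinarily you scale the chloride proportionally, which falls short when it acidifies pectin to its pKa, 3.5. Equimolar acetate or propionate may then block oxygen better.

Calcium binds charged groups. Their ratio to uncharged groups is r = 10^(pH − pKa), so their share is r/(1 + r). Your pouring pH of 5.2 gives r ≈ 50, or 98%, so that shortage is absent.

Scale everything normally, weighing 279 × 7.5/3.0 ≈ 698 mg dihydrate. Because labs disagree about salt effects, check against equimolar acetate sheets, comparing permeance times thickness at equal humidity.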